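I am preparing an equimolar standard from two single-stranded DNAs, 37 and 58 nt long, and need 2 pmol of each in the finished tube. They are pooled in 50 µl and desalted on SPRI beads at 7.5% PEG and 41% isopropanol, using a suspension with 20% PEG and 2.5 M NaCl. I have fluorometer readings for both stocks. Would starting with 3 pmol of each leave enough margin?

Bead recovery of short DNA depends steeply on length. At 41% isopropanol, expect about four-fifths of your 58-mer but only a tenth of your 37-mer, leaving the standard roughly sevenfold out of balance.

Raise isopropanol to 51% by adding 163 µl of beads and 222 µl of pure isopropanol to the pool. Then calculate each input as the required amount divided by its fractional recovery. That suggests about 2.5 pmol of the 37-mer and just over 2 pmol of the 58-mer. Measure each oligo's recovery separately before fixing those amounts.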